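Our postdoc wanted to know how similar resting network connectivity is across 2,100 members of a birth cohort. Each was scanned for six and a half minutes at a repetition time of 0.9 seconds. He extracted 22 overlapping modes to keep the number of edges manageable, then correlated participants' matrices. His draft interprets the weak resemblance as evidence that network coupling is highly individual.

That interpretation is premature, because the low dimensionality could itself cause the disagreement. A broad network's leading time course may capture only half its variance or less. Forcing its different signals together probably creates edges that change from person to person.

He should use stochastic PROFUMO to fit about 25, 100 and 150 modes. The larger decompositions keep the broad networks and supplement them with overlapping subcomponents. Even at this scan length, they should yield sparser connectivity with much stronger resemblance between people.

Requesting modes does not ensure getting them. Classic PROFUMO can empty all but roughly 40, and a version change may not be enough. He should smooth uniformly to about 5 mm FWHM, skip subject-level SVD reduction, and count usable group and subject modes.

Next, he should compute partial correlations with a starting Tikhonov parameter of 0.01, apply atanh, and compare upper triangles again. How much improvement comes from the group prior is unsettled, so he should also regress time courses without it and test whether split halves still identify participants.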